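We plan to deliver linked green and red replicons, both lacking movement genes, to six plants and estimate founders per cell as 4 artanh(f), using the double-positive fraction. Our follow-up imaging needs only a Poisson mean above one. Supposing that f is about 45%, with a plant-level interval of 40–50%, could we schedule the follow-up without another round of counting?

Mixing through cell-to-cell spread would be the obvious objection, but you have removed the movement genes.

Your conversion does take a proportion on trust, and a mistake there would pass straight into the estimate. It presumes that the colours found equally, whereas linked replicons can be so unequal that it returns half the true number. Anyone wanting the actual mean needs the separate single-colour counts too.

You only need to clear a minimum, however. For any given mean, equal shares produce the most double-positives, so imbalance can only put the truth above your figure. Even the bottom of your interval, 40%, gives about 1.7. Skew may well be present, but it cannot reverse this decision. With that result, book the imaging and record the mean as at least 1.7.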